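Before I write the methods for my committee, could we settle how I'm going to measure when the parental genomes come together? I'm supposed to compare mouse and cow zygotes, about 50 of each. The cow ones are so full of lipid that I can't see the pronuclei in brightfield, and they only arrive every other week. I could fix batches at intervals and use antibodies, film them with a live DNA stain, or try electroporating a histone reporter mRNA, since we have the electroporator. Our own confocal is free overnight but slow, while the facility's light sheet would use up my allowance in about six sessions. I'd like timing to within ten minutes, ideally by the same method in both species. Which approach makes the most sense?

I'd film both species with SPY650-DNA on your confocal. Far-red light copes better with lipid, and a dye avoids waiting for reporter expression. Fixed batches can't time individual embryos to ten minutes.

Start at 1:2,000, stain for two hours and leave it in. Take 3 µm steps every five minutes, on as many embryos as that allows. Define coming together as the first frame with one chromosome mass, timed from insemination and nuclear envelope breakdown.

Pilot it on your next cow delivery, checking cleavage against unstained siblings. If lipid hides the chromatin, centrifuge the zygotes to displace it, and treat the mice likewise. If mouse zygotes are dim, try removing the zona with acid Tyrode's before staining. The benefit is uncertain for this dye and for cows, so check against intact siblings. If staining stays weak or delays division, electroporate H2B-mCherry mRNA in both species. Save the light sheet for cow batches if the confocal proves too slow.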